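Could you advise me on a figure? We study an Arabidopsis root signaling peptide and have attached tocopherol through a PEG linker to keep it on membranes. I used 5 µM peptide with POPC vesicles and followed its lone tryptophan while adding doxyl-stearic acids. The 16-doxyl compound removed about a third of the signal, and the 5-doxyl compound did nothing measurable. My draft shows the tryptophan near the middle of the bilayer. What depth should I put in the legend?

Leave the depth out, and draw the tryptophan provisionally at the surface while you test its exposure to water. A residue in the middle of the bilayer would usually be quenched by both compounds. Your pattern can arise with a fully exposed one, probably because the flexible chain carries the 16-doxyl group up to the headgroups. Your drawing could therefore be off by a nanometer or two.

Begin with acrylamide, which will tell you the most. Prepare tagged and untagged peptide, each in buffer and with vesicles. Excite at 290 nm, add acrylamide stepwise, and correct for blanks, dilution, and its absorbance. Fit I₀/I = 1 + Ksv[Q], where I₀ and I are the intensities before and after addition and [Q] is the acrylamide concentration. Expect an exposed residue to keep most of its Ksv and a buried one to lose most of it. The untagged samples show how much change occurs without an anchor.

Then record emission spectra with and without vesicles. Insertion normally raises the intensity and shortens the peak wavelength. Emission staying near 350 nm favors exposure. So does a red shift, which can occur when anchoring frees the tryptophan from peptide aggregates.

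Next prove that the peptide binds, since free peptide would also appear exposed. Titrate it into vesicles containing di-8-ANEPPS, detect at 670 nm, and take the ratio R of signals excited at 455 and 525 nm. Fit R/R₀ = 1 + A[P]/(Kd + [P]), using the peptide-free ratio R₀ and peptide concentration [P], to obtain the maximal fractional change A and apparent dissociation constant Kd.

Also confirm that both doxyl probes enter your vesicles, for instance by quenching a known membrane fluorophore. The explanation I gave is inferred from one peptide family and doesn't fully cover the missing 5-doxyl response.

If you find binding with continued accessibility, show tocopherol in the bilayer and tryptophan at or just above the headgroups. Bury the residue only if strong acrylamide protection and the spectra both support it. If you submit sooner, write, "Surface placement is a working model; depth was not determined."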